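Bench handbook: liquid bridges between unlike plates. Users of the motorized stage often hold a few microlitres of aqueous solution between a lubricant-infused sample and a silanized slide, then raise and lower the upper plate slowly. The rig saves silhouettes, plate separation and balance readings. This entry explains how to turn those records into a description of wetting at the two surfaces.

1. Inflate and deflate a sessile drop on the slide, both dry and after oil reaches it. Lubricant can cross a bridge and collect as a pinning ridge, roughly doubling the angle range. Assuming dry or lubricated behavior would miss this.
2. Estimate the oil's own angle on the slide, since chemical similarity does not guarantee a continuous film.
3. Extract angle and radius at each end in every frame. Expect the infused end to slide while the slide's contact line stays nearly fixed and its angle changes.
4. Report the slide's whole angle–height loop. With a ridge, it has no plateaus to quote as advancing and receding values.
5. Repeat with dyed oil, because the ridge can escape the camera.
6. Measure the cloaked tension by pendant drop before calculating forces, since oil can lower it by about a quarter.
7. Record which plate is uppermost. An infused top plate increases force hysteresis, probably through gravity-assisted transfer.

Support comes from one coating, liquid and oil at slow speeds, so repeat step 1 for each new combination.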